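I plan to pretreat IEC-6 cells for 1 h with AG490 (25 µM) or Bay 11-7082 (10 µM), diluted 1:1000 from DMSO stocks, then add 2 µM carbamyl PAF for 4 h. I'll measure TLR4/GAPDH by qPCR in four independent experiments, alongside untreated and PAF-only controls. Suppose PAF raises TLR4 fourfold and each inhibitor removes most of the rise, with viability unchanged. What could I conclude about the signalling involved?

Your inhibitor wells differ from the PAF-only wells by 0.1% DMSO as well as by the drug, so the solvent is one possible shared explanation. It would, however, have to remove most of a fourfold induction by itself. DMSO's appreciable anti-inflammatory effects generally need concentrations nearer 1% or above, so that is unlikely here. Matching DMSO across the wells is easy and worthwhile, but I would not expect it to change the result.

Selectivity sets a more relevant limit. AG490 inhibits JAK signalling without being specific for JAK2, and Bay 11-7082 is a thiol-reactive compound that blocks NF-κB activation but also affects other proteins. Your concentrations are conventional ones for inhibiting those pathways, and unchanged viability argues against simple toxicity. Off-target activity therefore limits how precisely you can name the targets, while leaving the intended pathways as the likeliest explanation.

You could conclude that carbamyl PAF raises TLR4 mRNA in IEC-6 cells through a response sensitive to both inhibitors, supporting contributions from JAK/STAT and NF-κB signalling. Since each removes most of the rise, the two probably act in sequence or cooperate, rather than making independent additive contributions. The experiment would not establish their order, identify a particular STAT, or show direct promoter binding or increased TLR4 protein. To go further, measure STAT3 phosphorylation and p65 nuclear entry with each inhibitor, then confirm the requirement by knockdown.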